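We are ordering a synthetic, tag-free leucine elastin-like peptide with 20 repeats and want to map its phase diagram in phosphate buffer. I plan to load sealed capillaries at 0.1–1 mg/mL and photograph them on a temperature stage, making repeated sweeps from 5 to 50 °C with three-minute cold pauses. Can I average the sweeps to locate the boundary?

Averaging sweeps is customary, but it assumes that every pause redissolves the peptide. A tagged 20-repeat relative stays aggregated in PBS after such brief cooling, though much longer chains dissolve. Your peptide is untagged, and results conflict between labs, so test it.

Cycle a portion in a tube, spin cold and assay both fractions before discarding anything. Also check another cycled portion by light scattering at 5 °C for sizes under about 10 nm. If aggregates persist, try minimal warm handling and bath sonication on ice, recheck the size, and map the boundary from first sweeps only.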